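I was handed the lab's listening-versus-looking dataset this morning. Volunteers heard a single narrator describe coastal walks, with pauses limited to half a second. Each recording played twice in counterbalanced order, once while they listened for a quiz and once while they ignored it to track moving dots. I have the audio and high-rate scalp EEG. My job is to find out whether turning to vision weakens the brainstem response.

Ordinarily I would deconvolve the whole recording and compare wave V heights, but that assumes everything at short lags is subcortical. Half-second pauses evoke large cortical responses when speech stops and restarts. These vary with attention, and deconvolution smears them into a slow shift through zero lag. Equal peaks could end up on unequal baselines.

I have only one talker, but that talker still pauses. After causal 30–2000 Hz filtering, which I cannot trust to remove the shift, I will find silences over 490 ms and zero the EEG there without deleting samples. Both tasks get the same mask. Then I will deconvolve against summed auditory nerve model rates. Fortunately the passages are identical across tasks, since sharing a narrator would not have been enough.

The evidence is thin and concerns competing talkers, so I need my own checks. I will average unmasked 1–20 Hz EEG around pause starts for each task, and plot long negative lags with and without masking. I will compare the 4–9 ms maxima only once the baselines match.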